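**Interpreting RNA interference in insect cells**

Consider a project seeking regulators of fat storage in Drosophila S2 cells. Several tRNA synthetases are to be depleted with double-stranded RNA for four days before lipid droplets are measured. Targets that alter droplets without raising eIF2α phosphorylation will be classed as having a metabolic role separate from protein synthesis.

This rule risks assigning a special metabolic role to a knockdown that simply slows translation. Human U2OS cells lose around 70% of their synthesis after three days of glutaminyl-tRNA synthetase depletion, yet eIF2α phosphorylation does not increase. Fly cells conceivably share this blind spot, and whatever produces it, the practical response is to measure incorporation. Depletion efficiency is no substitute, since comparable loss of the leucyl enzyme leaves U2OS synthesis intact.

On the day droplets are scored, incubate each knockdown and a non-targeting control with [³⁵S]methionine/cysteine for two hours in fully supplemented medium. Prepare a blank by adding 100 µM cycloheximide half an hour beforehand. Normalize acid-precipitable counts to cell number, then calculate:

Relative synthesis = (knockdown − blank) / (control − blank).

Targets with values near one need no inhibitor comparison. For those with reduced values, a practical control is four days of cycloheximide, titrated to a similar reduction, renewed daily and corroborated with lactimidomycin. Leave these targets unclassified until droplets have been scored under that treatment.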